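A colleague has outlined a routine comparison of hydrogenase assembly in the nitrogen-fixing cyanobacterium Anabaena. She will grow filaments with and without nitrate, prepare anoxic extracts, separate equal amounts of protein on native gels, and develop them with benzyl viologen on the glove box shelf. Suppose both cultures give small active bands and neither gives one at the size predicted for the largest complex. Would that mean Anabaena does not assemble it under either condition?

The glove box shelf stands out, because the gas there usually contains only a few percent hydrogen. In anoxic Synechocystis extracts, benzyl viologen in such gas misses a prominent Hox band near 210 kDa that stains under 100% H2, while smaller bands still show. Whether Anabaena does likewise needs checking, so her supposed result would show activity without establishing an assembly failure.

She should run each extract at equal loads on three gel pieces. Two go under 100% H2 in sealed vessels flushed at a safely vented station, one with 1 mM methyl viologen and the other with 1 mM benzyl viologen. The third gets 1 mM benzyl viologen on the shelf for the same time. She should then leave that piece longer before transferring it to pure hydrogen.

A band that catches up was merely slow. One that appears only after transfer was present but needed richer gas. If it stays missing everywhere, she can pursue other explanations, including assembly. I would approve the plan with these stains added.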